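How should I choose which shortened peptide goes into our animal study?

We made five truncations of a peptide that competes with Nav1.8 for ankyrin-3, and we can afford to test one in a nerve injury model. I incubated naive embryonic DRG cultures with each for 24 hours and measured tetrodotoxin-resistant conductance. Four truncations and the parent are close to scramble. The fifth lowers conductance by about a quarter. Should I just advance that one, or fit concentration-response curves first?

Best answer: Don't rank them on these data. Your cultures were resting, and displacing the channel from ankyrin measurably reduces conductance only in sensitized or injured neurons. Your four apparent failures may include the best candidate. The apparent winner is suspect, because a reduction at rest suggests toxicity, direct block or noise. Check its effect on viability and whether it inhibits current on acute application.

Then rescreen at nontoxic doses. After the 24-hour incubation, treat each coverslip with 250 µM 8-Br-cAMP for 30 minutes at 37°C and patch immediately, keeping the time window constant. Include scramble and parent each day, plus some unstimulated cells. The data behind this approach are scant, so make sure cAMP really increases your scramble conductance before eliminating anything.

Rank by culture-adjusted reduction against stimulated scramble, with confidence intervals. Budget 16 × (SD/difference)² cells per group, and add more because you have several comparisons. Fit curves for the leaders under the same stimulation, and advance one that works in sensitized cells while sparing resting ones.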